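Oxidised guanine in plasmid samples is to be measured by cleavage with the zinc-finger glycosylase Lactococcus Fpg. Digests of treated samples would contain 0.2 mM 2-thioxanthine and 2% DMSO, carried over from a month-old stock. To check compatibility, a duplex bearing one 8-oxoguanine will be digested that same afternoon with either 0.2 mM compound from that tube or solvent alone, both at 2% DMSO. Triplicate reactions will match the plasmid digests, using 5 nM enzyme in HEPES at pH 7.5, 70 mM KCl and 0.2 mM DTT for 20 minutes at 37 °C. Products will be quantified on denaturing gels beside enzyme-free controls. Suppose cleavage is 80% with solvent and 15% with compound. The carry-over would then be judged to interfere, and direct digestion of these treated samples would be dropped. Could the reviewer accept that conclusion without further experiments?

A fall from 80% to 15% cleavage is far larger than the ordinary scatter of triplicate gel measurements. Uneven loading cannot explain it, because the cleaved fraction is calculated within each lane, and the enzyme-free controls would reveal strand breakage unrelated to Fpg. DMSO can affect enzymes, but both reactions contain 2%, and the solvent result shows that the enzyme works well in it.

The age of the stock deserves more thought. Sulfur compounds of this kind can oxidise during storage, and a resulting disulfide could attack the cysteines of the zinc finger, with only 0.2 mM DTT to protect them. The inhibitor might therefore be a storage product, and fresh compound or a more strongly reducing buffer might give a different answer. That would matter for a claim that 2-thioxanthine itself inhibits Fpg. Here, however, the claim concerns the carry-over, and the test uses the same tube on the same afternoon, at the same concentration and in the same buffer. Whatever has formed in that tube went into the treated samples too.

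Does a short duplex speak adequately for a plasmid? The degree of inhibition could differ, since a plasmid presents its lesions among much more undamaged DNA and may be supercoiled. The figures should therefore not be used as a correction factor. But enzyme concentration, time and temperature all match, and under those conditions about four fifths of the cleavage of a standard substrate is lost. Even a considerably smaller loss in the plasmid digests would leave lesions uncut in the treated samples, making them appear less oxidised than they are. Direct digestion could not be trusted on that footing.

The reviewer can accept the conclusion with high confidence and without further experiments. The inhibiting species and its mechanism remain unknown, but identifying them would not make these digests usable. The carry-over interferes under the planned conditions, and dropping direct digestion of these treated samples is justified.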